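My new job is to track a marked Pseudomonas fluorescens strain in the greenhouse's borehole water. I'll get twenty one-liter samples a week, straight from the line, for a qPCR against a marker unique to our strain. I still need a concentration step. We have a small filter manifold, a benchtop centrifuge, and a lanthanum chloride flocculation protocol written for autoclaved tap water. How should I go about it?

Native pseudomonads would be anyone's first concern, but the unique marker keeps them out of my counts. What bothers me is that the easiest option was worked out in water that had been cooked first. A procedure can quietly rely on how its test material was prepared, and then stop working on the raw thing.

I know that lanthanum can lose all its concentrating effect when tap water isn't autoclaved, probably through a lack of alkalinity. Borehole water may have plenty or very little, so here this is only a suspicion. If it's right, I'd pour off most of my strain and conclude that it had died out.

In tap water the fix is 20 mM sodium bicarbonate ahead of the lanthanum, and shifting pH between 7 and 9 achieves nothing. The benefit depends on species and may not extend to other waters, so I need my own figures. I'll spike untreated borehole water at 10⁶ CFU per liter and add 0, 0.84 or 1.68 g of bicarbonate per liter, in replicate, followed by 0.2 mM lanthanum. After 20 minutes' mixing and an hour's settling, I'll assay both phases. If a dose puts over 60% of the marker in the bottom tenth, I'll use it. Otherwise I'll filter.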